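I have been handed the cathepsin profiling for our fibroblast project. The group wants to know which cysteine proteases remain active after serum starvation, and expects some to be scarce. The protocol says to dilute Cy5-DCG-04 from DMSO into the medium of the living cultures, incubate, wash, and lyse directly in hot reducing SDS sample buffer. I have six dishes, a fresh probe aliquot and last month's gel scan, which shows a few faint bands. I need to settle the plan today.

Faint bands make me wonder whether the probe needs any preparation. It is supplied as an ethyl ester, which can be troublesome when added to a detergent extract containing little protease. The extract may not remove the ester efficiently, and most labelled bands can then be nonspecific. For that job, I would first make the free acid with one hour in 10 mM NaOH and 10% DMSO.

Here, though, the probe goes onto living cultures. It has to get into cells, which the ester helps it do, and cellular esterases can then release the acid. Hydrolysing it beforehand would add a charge and could reduce entry. Nor is there a later labelling period in an extract, because hot SDS stops the reaction as the cells break open.

I will therefore dilute the stock into medium as written. For both fed and starved cultures, I will include a dish pretreated with the permeable inhibitor E-64d and match the DMSO. Then I will load equal protein and compare the bands that the inhibitor suppresses.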